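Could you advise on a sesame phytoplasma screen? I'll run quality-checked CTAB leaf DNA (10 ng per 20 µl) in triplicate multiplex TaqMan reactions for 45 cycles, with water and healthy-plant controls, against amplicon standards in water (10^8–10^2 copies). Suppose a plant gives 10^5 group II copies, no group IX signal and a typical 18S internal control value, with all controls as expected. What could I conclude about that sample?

My first thought is that the standards sit in water, whereas the sample brings sesame DNA and whatever survived extraction. Leaf polysaccharides and phenolics can inhibit polymerase, as can leftover CTAB, salt or ethanol. But 10 ng in 20 µl is a light load of quality-checked DNA, and the 18S control in the same reaction is typical. A tenfold undercount would require a delay of about 3.3 cycles, which should generally show in that control. A smaller effect, or one shared by all the sesame extracts, could shift the estimate somewhat, but it would not undermine a positive a thousand times above the lowest standard.

Then I consider the shared primers, nucleotides and polymerase. Abundant 18S and group II templates could compete with a trace of group IX, particularly if the two groups use the same primers. That matters for excluding a very minor co-infection, but a group IX population approaching the group II level should still appear. It is an ordinary detection limit, and nothing here suggests a hidden second infection.

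Finally, I think about handling the concentrated amplicon standards, since carryover can produce late signals over 45 cycles. It would have to deliver around 100,000 copies to each replicate while sparing the water and healthy-plant controls, which is implausible. The clean healthy control also argues against the probe detecting sesame DNA.

I would conclude that this sample is positive for group II phytoplasma, at approximately 10^5 target copies per reaction, or 10^4 per nanogram of leaf DNA, with group IX not detected and no sign of meaningful inhibition. I would report the quantity as target copies rather than cells, and the group IX result as below the assay's detection limit in the sampled tissue. The screen supports that reading as it stands.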